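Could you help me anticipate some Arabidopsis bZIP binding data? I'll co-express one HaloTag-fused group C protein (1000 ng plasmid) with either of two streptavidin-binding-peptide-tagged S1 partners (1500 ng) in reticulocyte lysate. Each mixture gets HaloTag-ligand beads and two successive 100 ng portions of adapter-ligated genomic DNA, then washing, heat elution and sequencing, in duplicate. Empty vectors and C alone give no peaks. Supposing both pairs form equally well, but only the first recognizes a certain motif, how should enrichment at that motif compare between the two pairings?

DNA affinity purification sequencing was developed for single tagged transcription factors that bind naked DNA alone or as homodimers. It relies on the immobilised protein being the source of the recovered DNA, and on the complex surviving the washes. With two proteins in the mixture, both properties need examining.

One risk is that S1 homodimers, which can bind DNA themselves, contribute their own sites and blur the comparison. However, the beads capture HaloTag covalently, and only the C protein carries it. The streptavidin-binding peptide has no ligand on these beads. Because a bZIP uses its leucine zipper to pair with one partner, an S1 protein retained through C is part of a heterodimer, while S1 homodimers wash away. Nonspecific carryover would have to rival specific capture to matter, which is unlikely after washing. C alone gives no peaks, so neither its homodimers nor complexes with lysate proteins supply appreciable signal.

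Another risk is that the untethered S1 partner dissociates during incubation and washing. Group C and S1 proteins preferentially pair with one another, however, and DNA binding further stabilises the dimer. Both pairs are also stipulated to form equally well, so there is little reason to expect selective loss of the first. The second portion of DNA simply offers more fragments to the same complexes and gives the second pair no new specificity. These materials therefore have the properties the method needs.

The first pairing should show clear enrichment at sites carrying the motif, with the motif concentrated near peak summits. The second should be at or near background there, apart from fragments that also carry a sequence it recognises, and it may still give strong peaks elsewhere. The size of the difference cannot be predicted from the design, but it can be read as partner-dependent binding specificity.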